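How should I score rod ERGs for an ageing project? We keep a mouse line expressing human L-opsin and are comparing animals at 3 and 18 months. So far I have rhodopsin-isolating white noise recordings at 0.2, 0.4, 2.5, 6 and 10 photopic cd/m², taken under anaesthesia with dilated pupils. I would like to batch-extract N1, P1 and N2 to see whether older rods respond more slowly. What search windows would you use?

Classify every waveform as rod-shaped, inverted or indistinguishable from noise before applying any window. In this line, backgrounds of roughly 2.5 to 10 cd/m² can turn the rhodopsin response into something like a reversed L-opsin response, with little less than its amplitude. It goes up near 15 ms and down near 40 ms. That downward lobe is an inverted P1, but it would pass for exactly the delayed N1 you are looking for.

Work in this order:

1. Complete the dataset. Each luminance needs duplicate runs for both rhodopsin and L-opsin at the same mean chromaticity, and you need a constant-light record as a noise reference.
2. Use the modulated pigment's excitation for all cross-correlations, including the noise record. A single LED's signal may have the opposite phase.
3. Ask whether each rhodopsin trace stands above noise, then whether it better matches your dimmest rod trace or that luminance's L-opsin trace times −1. Use signed r, since correlations of +1 and −1 give the same r².
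4. Restrict the age comparison of rod curves to normally shaped levels. Publish inverted traces alongside as a separate result, without turning them upright or substituting zeros.
5. Now search the accepted traces around 32 ms for N1, 60 ms for P1 and 105 to 140 ms for N2. Reference N1 and N2 to the mean of the first 6 ms, and P1 to N1. Count latency from lag zero.
6. Test repeatability with a point-by-point correlation between runs. Your 2.5 cd/m² setting may be too unreliable to interpret.

Reports from different labs do not all agree, and those timings come from one laboratory, so inspect the overlays at both ages to find your own boundary. If you do see inversion, leave its cause open. Rod-to-cone signalling through horizontal cells could produce it, but errors in assumed pigment spectra or pre-retinal filtering have not been ruled out.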